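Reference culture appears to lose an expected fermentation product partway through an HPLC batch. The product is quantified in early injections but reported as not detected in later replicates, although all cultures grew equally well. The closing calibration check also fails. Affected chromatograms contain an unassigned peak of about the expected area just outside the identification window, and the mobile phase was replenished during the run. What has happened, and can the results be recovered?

The product's retention time has almost certainly drifted outside the identification window, so the software stopped naming it. The replenished mobile phase probably differed slightly in acid strength or composition. A step change shortly after the refill would support that, whereas gradual drift suggests column temperature or equilibration. If all peaks ran late and pressure dipped or pulsed, suspect air in the pump or a leak.

Overlay the opening and closing standards with an early and a late sample. If the closing standard has moved to the same position as the unassigned peak, the results are probably recoverable. Spiking an affected sample with authentic standard should enlarge that peak without producing a shoulder.

Adjust the window and reprocess the whole batch consistently, keeping the original results and recording why. If the closing check now meets your usual limits and the peak remains resolved, you can use the concentrations. Check that neighbouring peaks haven't been misassigned too.

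If the check still fails or peaks overlap, purge with fresh mobile phase, equilibrate until retention is stable, recalibrate and reinject everything since the last passing check. Recap and refrigerate or freeze those samples now, and don't enter the non-detects as zeros.

Next time, make enough mobile phase for the whole batch and run a check standard every ten injections.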